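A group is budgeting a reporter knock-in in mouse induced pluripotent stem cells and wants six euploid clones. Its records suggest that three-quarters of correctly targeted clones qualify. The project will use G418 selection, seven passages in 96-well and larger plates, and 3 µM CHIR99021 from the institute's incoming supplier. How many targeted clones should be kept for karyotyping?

The answer of eight rests on records gathered with material from a different origin. However consistent, such records say little about variation between preparations, which can differ in things nobody assays. A virus stock, for example, can underperform another at the same infectious dose, probably because of defective particles invisible to titration.

Equal molarity of inhibitor offers similarly incomplete assurance. If the incoming product is harder on chromosomes, eight clones will be too few, and the shortage will emerge after the spares have been discarded.

For rat embryonic stem cells, similarly pure CHIR99021 from another source can double aneuploidy or worse in around three passages, with cultures apparently thriving. Should mouse cells respond alike, which is unknown, roughly 12 to 24 clones might be needed. Measure before fixing the budget or exposing the stock. Carry one karyotyped vial through at least three passages in each product, side by side, and score about 55 metaphases per arm. Retain the old supplier unless the comparison excludes an unacceptable decline. Then divide six by the euploid fraction for the chosen product, and add spares, since clone yield may not follow bulk euploidy exactly.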